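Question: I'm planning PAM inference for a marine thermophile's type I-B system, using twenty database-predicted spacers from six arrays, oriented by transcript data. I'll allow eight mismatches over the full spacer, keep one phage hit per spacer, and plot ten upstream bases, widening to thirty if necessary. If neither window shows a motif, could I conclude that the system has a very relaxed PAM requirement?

Best answer: Redundant phage genomes often distort logos, but keeping one hit per spacer takes care of that.

Both your windows, however, are measured from a landmark estimated from little information. If the landmark already lies beyond a signal, looking farther outward will never find it. Yours is the spacer's 5′ end. Finders can leave repeat bases there, probably because degenerate outer copies dominate small arrays. The PAM then falls inside your supposed protospacer, and a selective system looks permissive. A tighter filter would merely throw out the true targets.

So no, a blank logo could just mean that each spacer includes some repeat. Before the search, make logos of the distinct spacers themselves, one aligned at each end. Move any terminal run of nearly invariant bases into the adjacent repeat, stopping where the letters become mixed. Then search and extract the flanks. If mismatches crowd at one end of the hits, revisit that boundary before interpreting the plot.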